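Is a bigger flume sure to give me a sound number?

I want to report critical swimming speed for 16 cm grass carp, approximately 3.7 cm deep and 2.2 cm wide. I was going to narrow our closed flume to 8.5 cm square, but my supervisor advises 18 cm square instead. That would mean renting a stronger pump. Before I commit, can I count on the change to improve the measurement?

Yes, it will avoid a large underestimate. Your fish's cross-sectional area is π × 3.7 × 2.2 / 4, or 6.4 cm². That is about 9% of your planned section and 2% of your supervisor's. Grass carp of this size achieve nearly a quarter less at the first proportion than at the second. Being inside the familiar 10% guideline with a freely moving tail does not stop that, and the standard blocking adjustment retrieves only a fifth or so of the missing speed. It has not been shown that 2% eliminates every trace of bias, so state the percentage alongside your result.

Make the section 18 cm square and six body lengths long, or 96 cm. Fit a flow straightener, confirm that the current is even, and recalibrate. Ask for a pump delivering about four and a half times what the narrow section would need.

If the rental cannot cover the whole project, use it to validate a section below 5%, such as 11.5 cm square. Randomize matched fish between the two, with the same section length, temperature and schedule. Switch only if the confidence interval rules out a corrected difference you would care about. Either way, rent the pump and set up the 18 cm section.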